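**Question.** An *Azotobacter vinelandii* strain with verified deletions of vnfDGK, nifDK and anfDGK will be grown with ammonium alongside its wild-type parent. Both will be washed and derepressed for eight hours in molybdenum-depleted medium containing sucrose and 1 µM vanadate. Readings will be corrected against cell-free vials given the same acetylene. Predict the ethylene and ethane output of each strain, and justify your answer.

**Model answer.** Ethylene impurity in the acetylene is an obvious concern, but the cell-free correction removes it.

Predicting zero from a knockout is risky if a related protein can inherit the job. Human cells without the chaperone COSMC can keep traces of the sugar structure that it helps to make, probably through its homolog COSMC2. Likewise, *A. vinelandii* lacking only vnfDGK and anfDGK can match its parent's ethylene and ethane in this medium, plausibly by putting vanadium cofactor into accumulated NifDK. Ethane thus need not come from an alternative nitrogenase protein.

Such rescue needs a protein to receive the cofactor, and this strain lacks nifDK as well. With all three catalytic components gone, it is a valid negative control. It should give neither gas above background, while the parent should make about 1.6 nmol ethylene/min/mL at OD600 1, with roughly 0.6% ethane.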